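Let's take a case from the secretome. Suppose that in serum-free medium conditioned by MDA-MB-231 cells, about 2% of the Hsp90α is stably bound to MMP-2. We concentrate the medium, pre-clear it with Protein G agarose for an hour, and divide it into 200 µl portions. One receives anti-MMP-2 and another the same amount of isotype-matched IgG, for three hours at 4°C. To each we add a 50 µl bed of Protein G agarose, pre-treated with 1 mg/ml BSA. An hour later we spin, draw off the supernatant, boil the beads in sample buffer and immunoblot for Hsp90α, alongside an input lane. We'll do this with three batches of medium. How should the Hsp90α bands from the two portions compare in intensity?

At best, anti-MMP-2 can specifically capture 2% of the Hsp90α, so we need the background to be well below that. We might worry about Hsp90α sticking to agarose or antibody, although pre-clearing and BSA should reduce this. The larger problem is that we never wash the beads.

An agarose bed is mostly liquid, both between the beads and inside their pores. Our 50 µl bed will retain roughly 20 to 40 µl of liquid accessible to protein, out of about 250 µl in the tube. We therefore carry roughly 8 to 16% of the free Hsp90α into the sample buffer, whichever antibody we use. Adding the complex might take the signal from 12% of input to 14%, a difference easily lost in pipetting and blotting variation. To reveal it, we would need three or four washes in cold, mild buffer before boiling.

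As the procedure stands, we should see Hsp90α bands of nearly equal intensity from both portions in all three batches, even though the complex is real.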